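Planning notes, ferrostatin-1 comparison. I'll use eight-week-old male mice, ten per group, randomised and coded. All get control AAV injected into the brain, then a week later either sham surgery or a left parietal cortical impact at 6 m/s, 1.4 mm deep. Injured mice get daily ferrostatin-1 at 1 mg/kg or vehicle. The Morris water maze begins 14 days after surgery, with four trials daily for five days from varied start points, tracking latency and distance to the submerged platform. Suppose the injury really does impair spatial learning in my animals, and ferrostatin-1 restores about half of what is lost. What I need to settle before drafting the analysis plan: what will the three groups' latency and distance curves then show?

Let's imagine that we get tidy curves and misread them. What could randomisation and shams have missed? One candidate is movement, since a parietal impact can slow swimming and lengthen latency without affecting learning. To explain a doubled latency, though, speed would have to halve. Gross motor deficits have usually eased substantially by two weeks, and we also record distance, so we would see longer times without longer paths.

The other candidate is that injured mice see the cues poorly or hug the wall, which would lengthen both measures. A unilateral lesion generally leaves enough vision for large room cues, and our tracks would reveal wall-hugging. Visible-platform trials could check this, but it is unlikely to erase a real learning difference.

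So we expect all three groups to start fairly close together, with latency and distance falling over the five days. Shams should improve fastest and finish lowest, injured vehicle mice should stay highest, and ferrostatin-1 mice should lie roughly midway once the curves separate. Distance should mirror latency, with similar swim speeds. We should plan a repeated-measures analysis with ferrostatin-1 versus vehicle as the main contrast, bearing in mind that a half rescue with ten mice per group may not reach significance on individual days.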